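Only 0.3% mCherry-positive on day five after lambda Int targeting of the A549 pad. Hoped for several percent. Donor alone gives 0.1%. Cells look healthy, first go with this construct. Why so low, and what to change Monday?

Your 0.2% above background may be real targeting, since several percent without selection is optimistic for lambda Int. The likeliest thing you can improve is delivery, as A549 cells often transfect modestly and need both plasmids together. I'd work through these in order:

- Too few cells may be getting DNA. Check a GFP plasmid of similar size at 24 to 48 hours. Below about 30 to 40% positive, optimize the lipid dose or switch to nucleofection. Start with 2.5 micrograms of endotoxin-free DNA per well of a six-well plate, at 70 to 80% confluence.
- Integrase activity may be limiting. Confirm that you have a variant active in mammalian cells, such as IntC3, because wild-type Int depends on bacterial IHF. Adding scIHF2 can help reactions involving attP.
- The new construct may have a design fault. Sequence the donor and check that its att site partners the pad's, with the orientation and reading frame needed for mCherry expression.
- The pad may be silenced. Check its marker, if it has one, and thaw an earlier passage if expression has faded.

On Monday, compare donor to integrase mass ratios of 3:1, 1:1 and 1:3 in duplicate, keeping total DNA constant and including 10% GFP plasmid. Add untransfected cells, donor with empty vector, and a previously successful donor if available. Collect at least 100,000 live single cells per sample, and read mCherry on day five and again around day twelve, when free donor has largely diluted out.

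Before then, run both junction PCRs on your current cells, with donor alone as the control, and sequence any bands. Correct junctions only with Int mean that the system works and needs enrichment. No junctions despite good delivery point to the integrase or att sites. If your donor carries both attB and attL, test for entry through each. At an attP pad, IntC3 tends to use attL, which can leave backbone between the pad promoter and a promoterless mCherry behind attB. If that's happening, remove attL from the donor.

Keep the current culture growing, too. If you just need clones, 0.2% is about 2,000 candidates per million cells, enough to sort or select even if the rate never improves.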